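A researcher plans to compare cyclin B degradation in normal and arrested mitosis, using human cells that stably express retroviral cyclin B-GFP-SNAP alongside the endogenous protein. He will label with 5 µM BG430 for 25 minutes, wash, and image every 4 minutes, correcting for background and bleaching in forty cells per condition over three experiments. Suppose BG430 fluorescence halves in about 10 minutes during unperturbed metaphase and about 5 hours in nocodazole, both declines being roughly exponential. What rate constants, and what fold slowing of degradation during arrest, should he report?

Let's start with what the label follows. BG430 marks a fixed pool covalently, so later synthesis is invisible and each exponential decline gives a rate constant of ln 2 divided by the half-life. We then need to ask whether anything else is fast or slow enough to set those rates.

First we put the sampling interval beside the fast decay. With a 10-minute half-life, we lose about 24% of the signal per frame and get roughly four to six points over 15 to 20 minutes of destruction. That is enough for a fit, provided we align each cell to the onset of its decline. In nocodazole we lose only about 0.9% per frame, so bleaching could compete, but he has corrected for it.

Next we ask whether the extra cyclin B saturates the destruction machinery. If it did, we would expect a nearly constant amount lost per minute, giving straight declines and probably a prolonged metaphase. We instead have roughly exponential curves and a brisk metaphase half-life, so serious saturation is unlikely. Both conditions also use the same cell line.

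Finally, the dye has to leave the measured signal once its protein is destroyed. If fluorescent fragments lingered, we would see a lag or a high plateau, and would underestimate the fast rate. The observed 10-minute halving tells us that clearance is at least that quick, and a roughly single exponential gives us no sign of a second, comparably slow step. It would be negligible against five hours.

So he should report about 0.069 per minute (4.2 per hour) in unperturbed metaphase and about 0.0023 per minute (0.14 per hour) in nocodazole. Degradation of the cyclin B reporter is about 30-fold slower during arrest.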